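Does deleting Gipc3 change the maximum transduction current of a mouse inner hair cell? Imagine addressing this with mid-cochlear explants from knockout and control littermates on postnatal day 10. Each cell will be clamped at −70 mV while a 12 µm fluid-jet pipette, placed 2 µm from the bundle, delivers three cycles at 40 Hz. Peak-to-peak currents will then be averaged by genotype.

Deliver the three-cycle burst twice at one safe amplitude, insert a step toward the tallest row between the two, and report both currents for each genotype.

The reasoning starts from what the electrode sums. The response is I = Nif, where N counts working channels, i is the current through one, and f is the fraction that the stimulus swings from closed to open. Equal responses therefore need not mean equal capacities. The knockout's thick, many-rowed bundles give a control-sized response to the sinusoid, probably with f below one. Extra drive can separate their rows and reduce the current, whereas an excitatory step increases the response to an unchanged sinusoid.

With N and i constant, the ratio of mean responses is G = I₂/I₁ = f₂/f₁, so each cell serves as its own reference. Interleaved pairs without a step give G for repetition alone, and a small stimulus before and after checks for lasting change.

Remove sweeps that follow row separation, treat peaks that never flatten as lower bounds, and judge the genotypes on I₁, I₂ and G together.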